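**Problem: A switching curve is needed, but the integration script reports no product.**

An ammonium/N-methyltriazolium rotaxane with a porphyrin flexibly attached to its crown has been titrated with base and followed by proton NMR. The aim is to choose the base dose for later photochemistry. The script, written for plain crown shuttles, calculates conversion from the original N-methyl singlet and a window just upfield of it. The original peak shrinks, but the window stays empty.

With a flexibly tethered porphyrin, deprotonation generally moves this methyl downfield. The dication probably folds its porphyrin against the vacant triazolium, and shuttling removes that shielding, so your script is looking on the wrong side.

Move the product window about 0.6 ppm downfield of the starting singlet, then center it on the actual peak, since the size and mechanism are less certain than the direction. Verify that it grows alongside a triazolium C–H signal shifted roughly 1.5 ppm downfield. Recalculate conversion as product area divided by both methyl areas combined, and choose the dose where it plateaus.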